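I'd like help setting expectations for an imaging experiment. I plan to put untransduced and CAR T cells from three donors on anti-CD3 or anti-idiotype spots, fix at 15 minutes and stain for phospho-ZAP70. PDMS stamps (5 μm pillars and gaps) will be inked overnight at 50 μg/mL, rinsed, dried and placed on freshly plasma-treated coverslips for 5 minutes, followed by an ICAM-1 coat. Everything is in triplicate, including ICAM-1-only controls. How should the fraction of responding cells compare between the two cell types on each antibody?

Protein microcontact printing was worked out largely with sturdy proteins such as immunoglobulins and fibronectin. It relies on enough molecules remaining functional after adsorption to PDMS, brief drying and transfer to a more wettable surface. A fragile recombinant antigen might fail that test, but both inks here are antibodies, and freshly plasma-treated glass favours their transfer. Some binding sites will be lost or face the glass, yet inking at 50 μg/mL should leave a dense layer, and T cells need relatively few engaged receptors to signal. Nearly complete inactivation would be needed to erase the response, which is unlikely with ordinary IgG reagents.

Uneven transfer could also give cells different doses depending on where they land. However, the pattern repeats every 10 μm, roughly the width of a spreading T cell, so most cells will meet at least one spot. Modest differences between spots should affect staining intensity more than the fraction responding, and should affect both cell types alike. Changing the comparison would take large blank areas falling consistently under one cell type, which is improbable across these coverslips.

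On anti-CD3, untransduced and CAR T cells should therefore show similar, substantial responding fractions, probably a majority of attached cells, provided the CAR cells retain their endogenous TCR. On anti-idiotype, untransduced cells should remain at their ICAM-1-only background, while CAR T cells should respond clearly, with phospho-ZAP70 concentrated over the spots. That fraction will be capped approximately by CAR expression, so a product that is 40% CAR-positive should give up to roughly 40% responders. The signal may be past its peak at 15 minutes, but should remain detectable on immobilised antibody. Each cell type is best scored against its own ICAM-1-only control, since tonic CAR signalling can raise the baseline slightly.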